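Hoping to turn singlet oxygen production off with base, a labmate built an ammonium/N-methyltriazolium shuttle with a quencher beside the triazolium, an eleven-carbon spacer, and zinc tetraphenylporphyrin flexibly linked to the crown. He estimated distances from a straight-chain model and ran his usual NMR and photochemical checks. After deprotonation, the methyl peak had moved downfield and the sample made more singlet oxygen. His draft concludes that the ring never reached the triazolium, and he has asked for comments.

Data like these probably arise because the protonated dication is folded. Electrostatics and π-stacking draw the porphyrin toward the empty triazolium, where it shields the methyl and sits close to the quencher. Once the crown occupies that station, the fold relaxes. The methyl then moves roughly 0.6 ppm downfield, against the trend for plain crowns, and quenching can weaken. A straight-chain model misses both effects because it treats distance along the thread as distance through space.

His conclusion therefore does not follow. He should locate the ring from the spectra he already has. Successful shuttling moves the triazolium C–H by about +1.5 ppm, the adjoining CH₂ by +0.7 ppm, and the ammonium's neighboring CH₂ groups by −1.2 ppm. If these hold, he has a working shuttle whose function is inverted.

He should also look for changes of 0.1–0.4 ppm far from both stations, and test whether the methyl reversal disappears without the porphyrin. Support for folding is largely computational, so the revised draft should offer it as the likely explanation.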